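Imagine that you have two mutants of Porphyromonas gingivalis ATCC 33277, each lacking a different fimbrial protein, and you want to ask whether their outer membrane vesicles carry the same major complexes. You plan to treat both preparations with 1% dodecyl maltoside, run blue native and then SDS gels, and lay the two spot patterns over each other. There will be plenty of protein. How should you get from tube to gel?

Plenty of protein won't save you here. Put those extracts straight into the wells and most of what you load will smear. You recognise a complex by spots stacked above one another, and in a smear you can overlook even a major one. You would have very little to overlay.

So you wash each extract, once, and the resolution gets considerably better. The two numbers to write down are 0.5% dodecyl maltoside and 100 kilodaltons. The others are starting points.

Take 200 microlitres of cold extract and make it up to two millilitres with native sample buffer containing that 0.5% detergent. Put it on your 100 kilodalton ultrafilter and spin it cold, at about 3,000 g, until you're back where you began. Now measure the protein again, because you want equal loads, and make sure your proteins of interest haven't gone through. Right before loading, add half a microlitre of 5% Coomassie G-250 per twenty microlitres.

Give both mutants that same wash, and only then compare their patterns.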